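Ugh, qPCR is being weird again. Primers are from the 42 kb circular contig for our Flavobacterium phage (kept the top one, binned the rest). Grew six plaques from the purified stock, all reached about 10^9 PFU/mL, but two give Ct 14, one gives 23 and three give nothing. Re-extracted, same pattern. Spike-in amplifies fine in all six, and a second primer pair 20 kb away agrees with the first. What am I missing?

Your purified stock most likely contains two phages, and the 42 kb contig belongs to only one. A mixture can survive repeated picking and CsCl banding, and look uniform by EM. The two Ct 14 cultures contain the 42 kb phage, and the three negatives are something else that grows equally well. The Ct 23 culture has roughly 500-fold less target at the same titer, which fits the second phage with a little carryover of the first. Your spike-in, re-extraction and second primer pair make inhibition, a one-off bad prep and primer mismatch unlikely.

Start with the contigs you binned, or reassemble all the reads de novo. Look for another phage-like contig with its own terminase, portal and capsid genes, or several fragments with matching coverage, that isn't host chromosome. Low coverage doesn't exclude it, because read share needn't track plaque counts. Design primers specific to it and test all six, since the Ct 14 cultures could carry both. I'd expect the three negatives and the Ct 23 sample to come up strongly.

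If that doesn't settle it, consider these:

- The second phage may have been missed by the library prep. Flavobacterium has ssDNA phages, and heavily modified DNA can also sequence poorly. Run DNA from a negative lysate on a gel, then sequence it with a prep that captures ssDNA. EM of one positive and one negative is a useful fallback, though different phages can look identical.
- One of the two may be a prophage released by your host. Run both primer pairs on uninfected cells, and spot their filtered supernatant on a lawn. If the host carries the 42 kb sequence, your intended phage is probably the other one, and you'll want a different propagation strain.

Either way, take one Ct 14 culture and one negative through three rounds of single-plaque purification, using sparse plates. Screen about ten plaques from each final stock with assays for both phages, and sequence the stocks separately, inspecting every viral contig. For quick screening, pick into 100 µL of water, heat a portion at 95 °C for 10 minutes and use 1 to 2 µL. If both markers keep appearing together in one line, report it as two co-occurring phages.

Keep the original stock, but attribute any host range or growth data to that stock until you've rechecked them on the separated phages, as they may describe both.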